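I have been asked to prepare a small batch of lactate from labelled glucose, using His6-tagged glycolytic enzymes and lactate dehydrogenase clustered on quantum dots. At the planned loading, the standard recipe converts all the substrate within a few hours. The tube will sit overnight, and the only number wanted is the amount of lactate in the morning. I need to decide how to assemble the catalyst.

Ordinarily I would premix the enzymes, which can sacrifice flux when tagged multimers cross-link semiconductor particles. If speed mattered, I would add them in pathway order, 10 minutes apart, with fresh dots before each, and check that against a premix because results differ between labs.

Here, though, the substrate runs out long before morning, and only the final amount counts. Faster clusters would just reach the same endpoint sooner. I will premix the enzymes, add the dots, incubate as usual and run the reaction overnight.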